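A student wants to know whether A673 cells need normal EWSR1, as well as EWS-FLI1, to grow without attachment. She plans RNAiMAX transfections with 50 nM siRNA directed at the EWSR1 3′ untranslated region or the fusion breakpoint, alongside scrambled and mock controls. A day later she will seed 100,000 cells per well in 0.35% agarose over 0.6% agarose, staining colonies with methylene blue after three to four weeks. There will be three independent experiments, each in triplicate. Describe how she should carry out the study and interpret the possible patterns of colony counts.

Let's draw the transcripts first. The fusion carries the front of EWSR1 and the back of FLI1, so the EWSR1 3′ UTR siRNA should spare it, while the breakpoint siRNA should spare normal EWSR1.

Now we compare clocks. Roughly, protein depletion takes two or three days and lasts about a week, whereas the assay lasts 21–28 days. Could recovery erase the effect? At perhaps two days per doubling in agarose, a week's arrest leaves a colony about tenfold short of cells. Arrested cells also dilute siRNA slowly, and those that die never recover. A strong early requirement should therefore remain visible, although a mild delay could disappear as controls plateau.

Next we check crowding. Assuming six-well plates, 100,000 cells in 1.5 ml sit roughly 250 µm apart. If a few percent form colonies of 100–200 µm, we get thousands of mostly separate colonies containing a few million cells altogether. That is workable with regular feeding, but much smaller wells would be overcrowded.

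She should therefore seed equal numbers of viable single cells in six-well plates, with the agarose cooled to about 37–40°C, and feed twice weekly. She should blot parallel cultures for both proteins around days three and seven, follow their attached growth, photograph the agarose weekly, and count stained colonies above a fixed size.

We expect scrambled and mock counts to agree and fusion knockdown to reduce them. If EWSR1 knockdown also reduces colonies while leaving the fusion intact, both proteins are needed for efficient colony establishment, ideally confirmed by rescue with UTR-free EWSR1. An equal loss of attached growth would indicate a general growth requirement. If only fusion knockdown works, temporary EWSR1 depletion is tolerated, but showing dispensability needs sustained depletion. If neither works, we suspect the knockdown or assay, and if scrambled falls below mock, we suspect siRNA toxicity.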